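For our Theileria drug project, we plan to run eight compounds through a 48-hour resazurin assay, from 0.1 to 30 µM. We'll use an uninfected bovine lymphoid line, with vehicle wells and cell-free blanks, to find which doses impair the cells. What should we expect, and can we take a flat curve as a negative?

A negative from a general health signal makes me ask whether it stands in for something else. If it does, real activity can be missed whenever the link between the two fails. That happens in Theileria-transformed leukocytes, where a compound can cut parasite load about as much as buparvaquone and leave host growth normal for days.

Your line, however, carries no parasite, and the cells producing the signal are the very ones you are asking about. Expect falling fluorescence at harmful doses and vehicle-level readings at tolerated ones. Subtract the blanks, normalise to vehicle, and report a flat curve as no detectable loss of viability up to 30 µM over 48 hours.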